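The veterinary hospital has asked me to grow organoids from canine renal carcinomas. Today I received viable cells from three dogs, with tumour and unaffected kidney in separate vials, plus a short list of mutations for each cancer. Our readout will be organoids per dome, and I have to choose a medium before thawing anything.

My best lead is adult human renal carcinoma: keep EGF, which those tumours usually need despite VHL loss, and remove A83-01 and R-spondin1, which help normal kidney compete. Dogs may differ, and choosing by mutation could mislead me here too.

So I will seed tumour and unaffected cells equally, side by side, in complete medium and with each factor individually withheld. At two weeks I will divide counts by each sample's complete-medium count. Omissions that hurt only normal cells get combined, and I will check that the tumour mutations persist through passaging.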